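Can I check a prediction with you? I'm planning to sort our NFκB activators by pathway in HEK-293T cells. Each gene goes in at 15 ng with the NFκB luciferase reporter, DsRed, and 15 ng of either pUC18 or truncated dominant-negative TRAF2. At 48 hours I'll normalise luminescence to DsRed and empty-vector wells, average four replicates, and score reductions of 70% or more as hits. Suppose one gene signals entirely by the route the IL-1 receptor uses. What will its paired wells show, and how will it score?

The IL-1 receptor signals through MyD88, the IRAKs and TRAF6 to TAK1 and IKK. TRAF2 serves TNF receptor family members and is not required along that route, so any reduction would have to come from a side effect of the construct or the comparison.

One possibility is that excess truncated TRAF2 also blocks TRAF6. The proteins are related, and heavy overexpression can sequester shared partners. However, the truncation acts mainly by occupying TRAF2 docking sites and joining TRAF2 complexes, while TRAF6 recognises a different motif, including those on the IRAKs. A false hit would require removing at least 70% of the signal. At a modest 15 ng, matched one to one with the activator, slight inhibition is plausible, but that much is unlikely.

The paired wells also differ in expression burden. pUC18 matches DNA mass but has no mammalian promoter, whereas the TRAF2 plasmid competes for transcription and translation. DsRed corrects for delivery and broadly shared changes in expression, but it would not fully cancel reduced production of an activator with a steep dose response. Even so, an extra 15 ng is more likely to shift the ratio by tens of percent than by the 3.3-fold needed. Similarly, dividing both arms by one empty-vector baseline cancels exactly, while separate baselines could shift the comparison if truncated TRAF2 changes basal activity. Lowering that baseline would move the gene further from a hit.

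Both wells should therefore show clear NFκB activation above empty vector, with similar normalised luminescence for pUC18 and dominant-negative TRAF2, perhaps slightly lower with the latter. The gene will fall short of the 70% reduction and score as a non-hit. That correctly classes it as insensitive to TRAF2 blockade, although it does not by itself identify the IL-1 route, since activators acting downstream of TRAF2 would score the same way.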